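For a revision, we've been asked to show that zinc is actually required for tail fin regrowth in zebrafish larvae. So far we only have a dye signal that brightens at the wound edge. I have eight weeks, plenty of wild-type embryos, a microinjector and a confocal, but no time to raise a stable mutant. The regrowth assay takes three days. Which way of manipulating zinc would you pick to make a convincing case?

I'd use TPEN alongside the permeant copper chelator PSP-2, backed by a second zinc depletion method. In aerated water, TPEN can also strip copper, and premixed zinc blocks that too, so rescue can't identify the metal.

1. Titrate roughly 0.5 to 10 µM TPEN in uncut larvae, choosing a dose that spares normal growth, then confirm it dims the wound signal. Titrate PSP-2 and its equimolar Cu(I) complex too.
2. Amputate at two days postfertilization. Compare vehicle, TPEN, TPEN with equimolar zinc, zinc alone, PSP-2 and copper-loaded PSP-2, scoring regrowth blind three days later. Use about 20 larvae per group from each of three clutches. Inhibition by PSP-2 but not its complex implicates copper. No effect favors zinc only if ICP-MS confirms copper fell.
3. Treat with TPEN for the first 24 hours, wash out, and compare zinc, copper, iron, manganese and no add-back.
4. Inject Cas9 with three guides against a fin-expressed ZIP importer for genetic support in F0 larvae, or try calcium EDTA for an extracellular requirement.

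Order guides and PSP-2 now. If TPEN proves toxic, use shorter pulses.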